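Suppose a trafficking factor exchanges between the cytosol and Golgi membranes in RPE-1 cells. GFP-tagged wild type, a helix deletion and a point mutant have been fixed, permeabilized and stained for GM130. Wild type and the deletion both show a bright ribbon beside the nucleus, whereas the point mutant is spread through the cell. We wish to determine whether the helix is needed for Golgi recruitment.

Measure the Golgi's fraction of total GFP while the cells are alive. The reason follows from what each image contains.

Let B be bound fluorescence and C be cytosolic fluorescence. True targeting is T = B/(B + C). If processing retains fractions b and c of these pools, the fixed image reports:

F = bB/(bB + cC).

As c approaches zero, F approaches one even for small B, so a severe defect looks normal. If b collapses instead, real targeting disappears. Both factors may differ among constructs, so the dispersed point mutant cannot calibrate the deletion.

In living cells, b = c = 1. A mask drawn from an independent Golgi marker captures B plus a fraction v of the cytosol. With background removed:

100 × mask sum / cell sum = 100 × [T + v(1 − T)].

Free GFP, for which T = 0, estimates v. Compare the deletion with this baseline and wild type, using 20–30 cells each across independent transfections at near-endogenous expression.

Findings on retention differ among labs, so test these possibilities by imaging every construct both ways.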